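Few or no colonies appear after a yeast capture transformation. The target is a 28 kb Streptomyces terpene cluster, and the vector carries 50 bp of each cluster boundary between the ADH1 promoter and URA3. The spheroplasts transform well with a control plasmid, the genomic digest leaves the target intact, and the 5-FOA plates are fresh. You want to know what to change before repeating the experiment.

Rebuild the vector with about 1 kb of boundary sequence on each side of the entire pADH1-URA3 cassette, in genomic order and orientation. Your hooks probably recombine too weakly, and their present location tolerates only around 130 bp. Leave just a short linker with a unique restriction site between promoter and gene, and linearize there. Continue using 5-FOA, because long arms alone give mainly empty vector. Self-joined molecules express URA3 and are eliminated, while true captures lose the cassette. Support for this fix is limited, so verify both cluster ends and the middle by PCR.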